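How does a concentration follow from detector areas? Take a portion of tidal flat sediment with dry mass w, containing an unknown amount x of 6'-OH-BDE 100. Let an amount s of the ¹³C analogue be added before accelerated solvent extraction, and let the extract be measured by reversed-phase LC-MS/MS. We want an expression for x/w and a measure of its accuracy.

Sum two peaks in each channel before dividing. Native and label each appear as a parent peak, P, and a slightly earlier peak, E, a premise drawn from practice in a single laboratory. Using P alone leaves part of each signal uncounted. Since the isotopic forms essentially coelute, each injection's labeled trace fixes both windows.

Assume the two compounds have similar detector responses, so that their areas can be added. With f as the fraction reaching the detector in either form, k as the response factor, and asterisks marking the label:

P + E = kfx

P* + E* = k*f*s

If native and label behave alike, f cancels f*, leaving

R = (P + E)/(P* + E*) = b(x/s).

Standards summed identically supply the slope b, so x/w = Rs/(bw).

This algebra does not prove summing more accurate than using P alone. In practice, relative recovery from sediment extracted this way is around one half despite summing, for reasons still unexplained. Therefore spike blank sediment with a known native amount q before extraction, and report its recovery, 100 × R(spike) × s/(bq) percent, alongside Rs/(bw).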